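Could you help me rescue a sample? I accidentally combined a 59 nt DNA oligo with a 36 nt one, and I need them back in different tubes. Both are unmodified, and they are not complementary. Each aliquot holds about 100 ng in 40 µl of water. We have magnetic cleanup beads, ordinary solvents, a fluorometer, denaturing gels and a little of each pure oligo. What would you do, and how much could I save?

Use two rounds of SPRI bead binding at different isopropanol concentrations. You might expect 40% isopropanol to bring down both oligos, but most DNA under 40 nt stays dissolved there. At 7.5% PEG, your longer strand should be half bound near 39%, whereas your shorter one needs almost 50%.

1. Start at 41%. Expect to capture about four-fifths of the 59-mer and a tenth of the 36-mer. Going lower improves the purity of the bound strand, and going higher improves its yield.

2. Calculate the total volume as V = X/(0.625 − Q/100), where X is sample volume and Q is isopropanol percentage. You need 0.375V of bead suspension (20% PEG, 2.5 M NaCl) and QV/100 of pure isopropanol.

3. Try each pure oligo at 38%, 41% and 44%, measuring input and eluate by fluorometry. My estimates rely on a single bead formulation, so adjust Q if necessary.

4. For 41%, mix one aliquot with 70 µl of beads and 76 µl of isopropanol. Pipette carefully, since three percentage points can double recovery. Allow binding, place the tube on the magnet and save the supernatant.

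5. Bring that supernatant to 54.5%. Using the original 40 µl as X gives V = 500 µl, requiring 187.5 µl of beads and 272.5 µl of isopropanol altogether. Subtracting the earlier additions leaves 117.5 µl and 196.5 µl to add. Most of the 36-mer should now bind.

6. Wash and elute both pellets separately, then run a denaturing gel, because mixtures can bind differently from pure oligos. Any 59-mer missed in the first round will contaminate the second fraction.

7. Divide the amount you need of each strand by its fractional recovery to decide how much to process.

Expect strong enrichment with some carryover. Your 23 nt gap is suitable, but lengths much less than 20 nt apart would not separate cleanly.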